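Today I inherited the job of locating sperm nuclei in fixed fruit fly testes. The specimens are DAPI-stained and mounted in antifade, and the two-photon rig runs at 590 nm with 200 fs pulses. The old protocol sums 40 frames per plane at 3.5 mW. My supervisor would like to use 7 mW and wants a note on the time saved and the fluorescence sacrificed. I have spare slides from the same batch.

A rushed note would claim eightfold faster fading and twice the bleaching per image, and would argue against a useful speed-up. That assumes bleaching follows power cubed, which I cannot take for granted with a DNA stain.

For mounted DAPI near this wavelength, my starting guess is a bleaching exponent b greater than 1 but not beyond 2, and a signal exponent s around 1.7. Doubling power should make each frame fade 2–4 times faster. However, I need only 40 × 2^(−1.7), or roughly thirteen frames. The dose at matched counts changes by 2^(b−s), about 0.6–1.2, and I will budget for the top of that range.

The basis for these values is narrow, and tightly packed sperm chromatin could behave differently. I will record decays on untouched fields at 3.5, 5 and 7 mW, correct for laser drift, and fit log initial fading rate and log signal against log power. If signal flattens, I will drop the power again, since recovery indicates saturation. My recommendation will follow the measured fading per photon and a look at finished, equally bright images.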